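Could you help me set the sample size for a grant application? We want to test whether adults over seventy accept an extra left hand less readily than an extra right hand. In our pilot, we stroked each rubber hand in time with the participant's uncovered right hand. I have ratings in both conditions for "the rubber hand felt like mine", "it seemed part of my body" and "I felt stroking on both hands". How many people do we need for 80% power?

The usual route is to base power on the three-item average, but that can understate your effect and inflate recruitment. Stroking may be felt on both hands almost equally with either model, even as ownership falls.

Average only your two ownership items, and compute each person's right-minus-left difference. Divide the mean difference by the standard deviation of the differences to get dz. For a two-sided paired test at 0.05, recruit about 7.85/dz² + 2 people, choosing dz cautiously because pilots are noisy. Register that same ownership outcome. Examine touch separately, since its stability is not firmly established.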